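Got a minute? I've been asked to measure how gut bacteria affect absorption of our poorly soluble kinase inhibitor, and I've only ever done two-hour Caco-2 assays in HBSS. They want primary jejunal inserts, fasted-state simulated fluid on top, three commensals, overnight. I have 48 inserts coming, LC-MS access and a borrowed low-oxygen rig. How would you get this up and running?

I'd split it into overnight bacterial conditioning followed by a two-hour transport assay in fresh simulated fluid. This keeps the measurement close to what you know.

Start without cells. Check solubility and plastic binding in FaSSIF (3 mM taurocholate, 0.75 mM lecithin, pH 6.5), starting around 10 µM drug and at most 0.5% DMSO. Incubate drug with each strain overnight too, assaying pellet and supernatant to separate binding from metabolism.

Spend 12 inserts comparing FaSSIF with bile-free medium overnight: sterile in air, sterile in the rig and inoculated in the rig. Keep it humidified and the basal side oxygenated. Under low oxygen, bile and commensals can each damage primary cells yet be tolerated together. That may hold for your jejunal cells, so judge FaSSIF by the inoculated wells. Use another 12 to test no bacteria and roughly 10^4, 10^5 and 10^6 washed CFU per insert in FaSSIF. Choose the highest dose that preserves pH, viability, TEER and Lucifer yellow exclusion.

That leaves 24 for two runs comparing sterile, live and killed bacteria in quadruplicate. Stagger the seeding if you can. Put 1% BSA in the receiver to maintain sink conditions, include atenolol and propranolol, and sample at 30, 60 and 120 minutes. Measure dissolved donor drug and extract the cells for mass balance. Expect lower apparent permeability than in HBSS, because micelles hold drug back.

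If overnight FaSSIF with bacteria proves harmless, you can run the continuous exposure they asked for. If only the controls leak, condition those without bile for the two-hour assay and report the mismatch. If live bacteria wreck the barrier even in FaSSIF, use their filtered supernatants.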